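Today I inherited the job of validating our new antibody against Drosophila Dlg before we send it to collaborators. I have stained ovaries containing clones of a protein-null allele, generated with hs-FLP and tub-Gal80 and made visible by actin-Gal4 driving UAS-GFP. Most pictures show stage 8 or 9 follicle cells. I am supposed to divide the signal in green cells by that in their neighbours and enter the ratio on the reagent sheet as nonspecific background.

These pictures arise when recombination leaves a daughter cell with two null alleles and no Gal80, freeing Gal4 to switch on GFP. Green thus reports Gal4 activity. In follicle cells at stage 6 or beyond, actin-Gal4 can apparently overcome Gal80 that is still present. Such cells contain real Dlg, and I would be blaming the antibody for detecting it.

So I'll sort the chambers by stage and calculate the ratio only from those before stage 6. The older pictures cannot give secure genotypes, whatever the patch size. Nor can I pick out the unstained patches, which would assume the specificity I am testing.

If we need a figure for older tissue, I'll mark clones by loss of ubiquitin-driven nuclear GFP. Here the error could flatter the antibody, because damaged cells can lose both GFP and Dlg yet look healthy. That means gentle needle dissection, with no pipetting until the tissue is fixed, and then only with 1000 µl tips. I want twin spots that aren't simply bright polar or stalk cells. Leftover GFP or faded adjacent nurse cells make a patch suspect, and condensed DNA with diffuse nuclear signal excludes it. Since I don't know how much those checks miss, I'll put clone-free ovaries through the same procedure.

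Support for the leak is thin, so I'll also measure it by stage in our genotype minus FLP, matching temperature, staining and microscope settings. Merely skipping heat shock would leave spontaneous clones possible. With green fractions L in that control and G in the experiment, true mutants make up about m = (G − L)/(1 − L), and contamination is f = 1 − m/G. This assumes all mutants glow and both groups leak alike. If f were 0.2, a flawless antibody would show about 20% "background". Any brightness cutoff would need validating against independently identified mutants.

Last, I'll compare how often mutant cells stain under each marker at the same stage. Only if staining persists will I pursue cross-reactivity or lingering protein.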